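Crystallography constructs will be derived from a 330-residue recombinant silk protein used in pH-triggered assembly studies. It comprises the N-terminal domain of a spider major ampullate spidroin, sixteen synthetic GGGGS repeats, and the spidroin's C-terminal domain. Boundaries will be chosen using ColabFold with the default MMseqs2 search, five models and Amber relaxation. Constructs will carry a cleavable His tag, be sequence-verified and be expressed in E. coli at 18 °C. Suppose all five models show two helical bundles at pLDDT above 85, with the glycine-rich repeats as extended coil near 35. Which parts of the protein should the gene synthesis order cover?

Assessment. The boundaries depend first on whether the low confidence in the repeats reflects real disorder or merely a poor alignment. A synthetic junction between natural domains can leave a search with uneven coverage, and a folded region lacking homologues may then be drawn as coil. Here, however, the uncertain stretch is eighty residues of glycine and serine, with no side chains capable of forming a hydrophobic core. Both flanking regions score well, so there is no sign that either was lost in the search.

Silk context raises a second possibility, that the repeats become ordered during assembly and belong in the structure. Native major ampullate repeats form sheets chiefly through polyalanine blocks, which GGGGS lacks. Acidification may bring the terminal domains into larger assemblies, but it gives this uncharged tether no evident reason to adopt one conformation. Retaining it would add heterogeneity to any lattice.

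Oligomerization matters more, because a single-chain prediction omits partner contacts. The C-terminal domain normally forms an intertwined, often disulfide-linked dimer, while the N-terminal domain dimerizes as the pH falls. Both interactions are between identical domains, so each can form in a separate construct. Joined together, the two could link chains into networks in acidic crystallization drops, which further favours separation. The monomer model could misplace the exchanged C-terminal helix, but that would affect the order only if the helix were trimmed away. The roughly 250 residues outside the linker are about what two complete terminal domains require, leaving little reason to trim.

The synthesis order should therefore cover two separate constructs, the complete N-terminal domain and the complete C-terminal domain, each with its cleavable His tag and with all sixteen repeats omitted. The cuts belong at the known junctions between spidroin and synthetic sequence. Confidence in these boundaries is high, since prediction, composition and domain biology agree, and no further analysis is needed before ordering.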